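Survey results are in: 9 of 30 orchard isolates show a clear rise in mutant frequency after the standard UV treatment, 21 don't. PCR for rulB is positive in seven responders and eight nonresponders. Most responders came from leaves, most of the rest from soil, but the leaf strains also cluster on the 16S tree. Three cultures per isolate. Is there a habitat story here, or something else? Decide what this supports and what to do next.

This supports nine responders, but not yet a habitat effect, and the 21 negatives are inconclusive. A standard dose can hide induction in UV-sensitive strains, probably by killing would-be mutants, and even strains with rulAB can be sensitive. Your split could therefore reflect leaf strains tolerating UV better.

Leaf origin and ancestry are also confounded, so your responders could represent one inheritance. The rulB link is suggestive, with 7 of 9 responders positive against 8 of 21 nonresponders, but inconclusive (two-sided Fisher's p is about 0.11, even ignoring relatedness).

1. Retest the nonresponders, starting with the eight rulB positives, at 0, 2, 5 and 20 J/m² plus your standard dose, measuring survival. Include the two rulB-negative responders. Use six cultures each, since three will miss modest responses. Go lower if everything kills heavily, or higher if little dies.

2. Map response, survival, habitat and rulB onto the tree, collapsing duplicate clones. Soil isolates within the leaf cluster, and leaf isolates outside it, are your most informative strains.

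3. Sequence the genomes, all 30 if affordable. This improves the tree and shows whether any remaining positive nonresponders have broken rulAB, and whether the two negative responders have divergent copies or another system, such as imuABC.

4. Test causation by deleting rulB in one responder and complementing it.

Pursue habitat only if the pattern survives retesting, by sampling leaf and soil relatives from several lineages. For now, report that induction at this dose was concentrated in a related group of leaf isolates and incompletely predicted by rulB PCR, with lower doses untested.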